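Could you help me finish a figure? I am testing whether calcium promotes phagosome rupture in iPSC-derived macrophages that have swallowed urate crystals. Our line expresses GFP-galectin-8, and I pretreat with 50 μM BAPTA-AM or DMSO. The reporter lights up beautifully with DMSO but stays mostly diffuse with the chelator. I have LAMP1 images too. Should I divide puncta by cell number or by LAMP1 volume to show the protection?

Neither denominator will establish protection. BAPTA can suppress the local calcium signal that recruits galectin-8, leaving ruptured phagosomes unlabelled. This has not been established for overexpressed reporters, so my plan also tests your line.

1. Keep your cells, but immunostain endogenous galectin-3 and make it the primary readout, because its recruitment withstands chelation.
2. Run DMSO, 50 μM BAPTA-AM and 50 μM EGTA-AM, each with and without crystals. EGTA binds more slowly and should spare galectin-8 recruitment. Pilot a crystal dose and time giving distinct, unsaturated galectin-3 staining with DMSO.
3. Find galectin-3 objects independently of GFP. Searching inside GFP masks would bring the bias straight back.
4. Calculate mean galectin-3-positive phagosomes per cell with crystals minus the mean without. Compare arms, paired by independent experiment.
5. In another panel, plot the fraction of those phagosomes carrying GFP.

Losing GFP while galectin-3 persists suggests a recruitment failure. Extra galectin-3 could reflect more injury or poorer repair. Should both decline, verify protection through preloaded dextran release, which also helps with smaller lesions that galectin-3 overlooks.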